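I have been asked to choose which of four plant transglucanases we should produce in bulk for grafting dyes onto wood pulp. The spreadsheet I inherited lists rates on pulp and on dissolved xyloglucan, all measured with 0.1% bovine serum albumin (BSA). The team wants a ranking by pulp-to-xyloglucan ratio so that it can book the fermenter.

My ranking could mostly reflect which enzyme sticks least to fibres. So little BSA can leave pulp rates far too low, while about 3% may boost them and hardly move soluble rates. I cannot assume all four respond alike, so I will titrate each from 0 to 10% on both donors. I also need recovery at each dose: activity eluted over six hours after a humid, acceptor-free night on pulp, divided by a matched pulp-free control, both assayed on xyloglucan. I will rank them only after finding the lowest BSA level that nearly maximises each pulp rate.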